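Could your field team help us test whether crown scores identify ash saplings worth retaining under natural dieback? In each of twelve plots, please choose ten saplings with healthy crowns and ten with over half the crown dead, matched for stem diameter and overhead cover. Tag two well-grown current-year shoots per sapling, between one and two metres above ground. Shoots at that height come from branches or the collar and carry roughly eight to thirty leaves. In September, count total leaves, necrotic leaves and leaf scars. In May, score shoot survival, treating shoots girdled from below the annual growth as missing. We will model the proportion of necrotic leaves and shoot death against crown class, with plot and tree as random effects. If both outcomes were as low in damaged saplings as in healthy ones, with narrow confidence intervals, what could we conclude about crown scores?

Comparing saplings within plots, matched for diameter and cover, should remove much of the variation in spore exposure, and your fixed height band helps because the spores rise from litter. Infected leaves may fall before September, which would flatter a diseased tree, but your scar counts let you see whether shedding differs. With narrow intervals, lack of power would not explain the similarity either.

What would we actually be tagging, though? On a healthy sapling, a well-grown shoot at that height will probably be an ordinary branch tip. On one that has lost half its crown, it may well be vigorous regrowth from the collar or a surviving branch. Your range of eight to thirty leaves is consistent with that mixture. Regrowth can keep producing leaves late into summer, and those leaves have had less time to catch spores and develop necrosis. Two necrotic leaves out of ten and six out of thirty give the same proportion, although the second shoot has three times as many potential entry points. Choosing well-grown shoots also favours those that have escaped disease so far.

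May survival does not fully resolve this. The fungus can pass from a leaf into older wood, or enter at the collar, and kill everything above it. Treating girdled shoots as missing makes sense for studying infection through their own leaves, but it removes the very losses expected in a declining tree. A damaged sapling could therefore score well on both outcomes while its stem was dying.

We can do the fieldwork, and I would record each shoot's origin so that you can compare like with like where the classes overlap, and report girdling by crown class as a separate outcome. I can't predict how large either difference will be. From the result you describe, I would conclude only that damaged saplings can produce some shoots that stay healthy for a season. It would not show that crown scores fail to identify trees worth retaining, and I would keep using them.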